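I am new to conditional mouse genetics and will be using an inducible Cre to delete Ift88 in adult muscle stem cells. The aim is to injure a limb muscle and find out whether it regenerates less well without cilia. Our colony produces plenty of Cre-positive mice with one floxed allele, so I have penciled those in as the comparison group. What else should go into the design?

Change the comparison group before anything else. Once induced, those mice have just one working Ift88 copy in their muscle stem cells, and one is not reliably enough. Both the proportion of ciliated cells and muscle repair can fall between normal and knockout levels. If heterozygotes had half the full deficit, your design would reveal only half the effect and need about four times as many animals.

Breed flox/+ to flox/+, with one parent carrying a single Cre allele. Compare Cre-positive flox/flox offspring with Cre-positive +/+ littermates, treating both with tamoxifen. Estimate the number per group from pilot data as n ≈ 16(SD/difference)², and plan for roughly 8n pups. Express force after injury relative to each mouse's starting force.

Your plentiful heterozygotes can form a third group for studying gene dosage. Their shortfall has not been measured precisely, so see where their ciliation percentages and recovery lie between the other two groups. A nonsignificant result from a few animals would not qualify them as controls.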